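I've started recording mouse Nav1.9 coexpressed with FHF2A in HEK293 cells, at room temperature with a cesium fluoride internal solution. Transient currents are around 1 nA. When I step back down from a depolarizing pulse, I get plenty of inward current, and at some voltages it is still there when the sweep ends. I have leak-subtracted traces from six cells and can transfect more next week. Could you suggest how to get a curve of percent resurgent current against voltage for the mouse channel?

Traces like yours arise from up to three overlapping currents. A tail appears almost instantly and decays. FHF-mediated resurgent current, attributed to relief of open-channel block, peaks at about 2 ms and decays with a time constant near 8 ms at −70 mV. A third current grows over tens of milliseconds, persists, and needs no FHF. It is probably window current.

What matters most is measuring the early hump by itself. A whole-step maximum can count the slow current as resurgence, while subtracting the end-of-step level removes current that had barely developed at the early peak.

1. Hold at −120 mV, step to +30 mV for 20 ms, and repolarize for 100 ms to voltages from +10 to −100 mV in 5 mV steps.
2. Repeat without FHF or with a B-type FHF. Overlay normalized traces to find the hump these controls lack.
3. Fix a window that opens once control tails have largely decayed and closes before the slow current develops. A 4 ms start is workable but loses roughly a fifth of the peak at −70 mV, so start earlier if you can.
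4. At each voltage, calculate 100 × (largest leak-subtracted inward current in the window)/(peak transient current near −30 mV). Do not subtract late current.
5. Extend repolarization to 1 s to confirm that the hump decays while the slow current remains.
6. Report the final current separately, plotted against voltage. Compare its shape with activation(V) × availability(V) × (V − Erev), where Erev is the reversal potential. This checks the window explanation, which is only inferred. Use curves from the same condition, since A-type FHFs can shift availability by about +10 mV.

These timings and voltages describe human Nav1.9 under conditions like yours, so let your mouse controls set the final window.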